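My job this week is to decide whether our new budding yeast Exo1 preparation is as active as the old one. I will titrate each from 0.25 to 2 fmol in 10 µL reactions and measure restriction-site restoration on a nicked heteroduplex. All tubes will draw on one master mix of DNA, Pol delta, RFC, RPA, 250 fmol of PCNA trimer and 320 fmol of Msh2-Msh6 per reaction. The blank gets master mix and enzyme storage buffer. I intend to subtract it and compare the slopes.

I should make sure the blank represents what these reactions would do without Exo1. With Msh2-Msh6 slightly above PCNA, most of Pol delta's strand-displacement product will be gone. That would cause trouble if I were subtracting a tube containing only polymerase and its accessory proteins, since its larger signal would make both preparations look weaker than they are.

My blank, however, comes from the same master mix as the samples. It has the same Msh2-Msh6 and the same PCNA, so whatever suppression occurs is already included. Exo1 is the only thing missing, and neither concentration changes during the titration. A nearly empty blank lane would be unsurprising, and I do not need an extra PCNA series to choose between two enzyme stocks.

I will equalize the storage buffer, run both dilution series in replicate on the same day, and record mature product separately from total cut DNA. Then I will subtract the planned blank and use the ratio of slopes in the linear range as the new preparation's relative activity.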